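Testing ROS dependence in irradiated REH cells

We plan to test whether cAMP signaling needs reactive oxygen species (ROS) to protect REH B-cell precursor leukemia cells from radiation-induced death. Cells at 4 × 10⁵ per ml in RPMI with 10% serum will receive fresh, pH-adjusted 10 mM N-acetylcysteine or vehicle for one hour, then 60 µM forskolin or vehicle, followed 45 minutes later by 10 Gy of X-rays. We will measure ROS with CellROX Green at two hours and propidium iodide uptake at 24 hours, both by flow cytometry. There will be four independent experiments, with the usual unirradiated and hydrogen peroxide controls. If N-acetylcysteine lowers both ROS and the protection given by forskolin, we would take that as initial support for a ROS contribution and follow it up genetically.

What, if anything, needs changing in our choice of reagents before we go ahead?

N-acetylcysteine is the reagent most likely to cause trouble here, because at 10 mM it can acidify the medium and stored solutions oxidize. You are making it fresh and adjusting the pH, which deals with both. It also changes thiol chemistry beyond removing ROS, so its effect cannot identify a particular oxidant or target. That would matter for a final mechanistic claim, but you are asking only for initial support ahead of genetic work.

It could also protect against radiation by itself, leaving less death for forskolin to prevent. Your design already crosses the two treatments, so the irradiated cells given only N-acetylcysteine will show whether that is happening. Protection that is truly lost should appear as death in the forskolin group climbing back toward its matching control. The unirradiated samples will reveal whether the combination is simply toxic.

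Forskolin at 60 µM is a strong stimulus, and effects outside adenylyl cyclase are possible, but it is a reasonable way to raise cAMP for a first test of an effect you intend to dissect further. The 45 minutes should be ample for signaling to develop before irradiation.

As for the readouts, CellROX Green at two hours will miss the radicals made directly by the X-rays, which vanish almost immediately. It will instead report the continuing oxidation in the cells, which is the relevant quantity if cAMP acts through sustained ROS signaling. Your peroxide control will show whether the probe responds. Spectral overlap with propidium iodide is no concern, since the measurements are made at different times. Propidium iodide at 24 hours measures death up to that point rather than lasting survival, but that suits a comparison of early protection, and unlike a metabolic viability assay, it does not depend on a reduction reaction that a thiol could drive directly.

I am fairly confident that these reagents can support the modest conclusion you intend to draw. Go ahead as planned.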